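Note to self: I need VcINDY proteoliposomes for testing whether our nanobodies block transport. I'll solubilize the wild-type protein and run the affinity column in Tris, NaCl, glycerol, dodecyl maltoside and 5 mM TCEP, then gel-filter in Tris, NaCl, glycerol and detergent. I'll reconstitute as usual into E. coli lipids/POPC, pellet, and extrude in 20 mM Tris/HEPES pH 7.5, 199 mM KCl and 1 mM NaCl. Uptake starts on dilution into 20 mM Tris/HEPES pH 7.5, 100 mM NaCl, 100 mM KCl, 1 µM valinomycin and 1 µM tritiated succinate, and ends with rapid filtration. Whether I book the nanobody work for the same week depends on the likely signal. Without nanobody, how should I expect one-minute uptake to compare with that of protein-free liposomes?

VcINDY couples succinate uptake to sodium entry, so I start with the gradients. There is 100 mM sodium outside and 1 mM inside, giving roughly a hundredfold inward gradient. With three sodium ions carried per succinate dianion, that is a large driving force, and each cycle brings in one net positive charge.

Charge buildup could stall uptake, but valinomycin lets potassium leave in compensation. With 199 mM inside and 100 mM outside, the potential should sit near 18 mV, negative inside, which helps slightly. Both solutions contain 200 mM salt, so I expect no meaningful osmotic stress.

At pH 7.5, succinate is almost entirely the transported dianion. One micromolar is around the transporter's working affinity, and the charged substrate should cross bare lipid very slowly. Protein-free liposomes should therefore contribute little beyond label retained on the filter.

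The TCEP disappears at gel filtration, which would matter if I were keeping engineered cysteines from crosslinking and locking the transporter. This is wild-type protein, and I see no reason it should need continuous reduction, or depend on a disulfide that the earlier TCEP would break. Sodium and glycerol are present during purification to support stability. Low sodium comes only once the protein is in a bilayer, where it should be better protected.

Mixed orientation could later limit inhibition by a nanobody that reaches only one face, but both orientations can transport down the imposed gradient. Residual detergent could let sodium leak, though nothing in my usual reconstitution makes that especially likely. By one minute the curve may be bending, which matters more for measuring inhibition than for seeing uptake.

I expect one-minute uptake well above the protein-free control, at least severalfold and plausibly tenfold or more. I am confident of clear separation, though less sure of the ratio. I'll book the nanobody work for the same week and run one short time course first to choose a linear sampling point.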